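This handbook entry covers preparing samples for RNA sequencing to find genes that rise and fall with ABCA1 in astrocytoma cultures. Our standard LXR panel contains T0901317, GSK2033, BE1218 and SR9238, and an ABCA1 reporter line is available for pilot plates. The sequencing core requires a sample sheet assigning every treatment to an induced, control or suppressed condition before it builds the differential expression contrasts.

1. Disregard scaffolds and "inverse agonist" labels, because BE1218 can partially activate the astrocytoma ABCA1 reporter while its relatives GSK2033 and SR9238 suppress it.
2. Titrate each ligand in the intended cells and medium beside vehicle and T0901317, because that evidence is limited and disputed.
3. Assign conditions from 100 × (compound − vehicle)/(T0901317 maximum − vehicle) at the sequencing dose. Separate positive from negative responses, because mixing them blurs contrasts.
4. Use SRC1 coactivator recruitment to LXRβ only as support, because full recruitment can accompany partial induction.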